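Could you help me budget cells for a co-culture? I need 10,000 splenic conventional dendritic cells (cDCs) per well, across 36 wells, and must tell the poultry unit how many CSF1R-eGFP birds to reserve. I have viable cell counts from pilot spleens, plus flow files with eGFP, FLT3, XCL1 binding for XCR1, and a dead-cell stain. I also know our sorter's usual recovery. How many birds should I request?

Most people would estimate yield from the green cells, which could make you reserve too many birds. Around 20% of splenic cDCs show little or no eGFP despite having normal surface CSF1R. That share is uncertain, so work from your own files.

Gate FLT3-high XCR1-positive events directly from all live singlets. Multiply their fraction of live singlets by each spleen's viable count, then by the sorter's fractional recovery. Divide 360,000 by the average yield and round up. Sort with that same gate, consulting eGFP afterwards only to describe the cells.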